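A tool aimed at a whole population often reaches only part of it, and the remainder makes its effect look smaller than it is.

In flies, a genetic driver named for the neuropeptide sNPF should mark the neurons containing it. It lights up some regions dependably but seldom the relevant clock cells, possibly because some regulatory sequences are missing. Cell numbers predicted from the peptide's distribution are far too hopeful.

Another fly tool, the repressor GAL80, is supposed to stop transgene expression in specified neurons. Strongly driven cells can escape, probably because the repressor is outmatched, and continue to produce the effect under study. Both tools need checking cell by cell.

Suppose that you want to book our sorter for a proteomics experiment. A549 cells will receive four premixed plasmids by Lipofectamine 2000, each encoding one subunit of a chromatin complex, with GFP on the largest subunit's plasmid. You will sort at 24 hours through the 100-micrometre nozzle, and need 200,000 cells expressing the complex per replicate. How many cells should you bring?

That depends on how many are fully equipped, which this design assumes without measuring. Unequipped cells dilute any response. As with the driver, the label promises too many useful cells, and as with the repressor, the exceptions stay in your experiment. A green sort would understate the complex's effects on the proteome.

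Expect only about a third of expressing cells to show all four plasmids. The reason is unknown, and adding DNA increases toxicity without raising that share. We ask you to put a separate reporter on every plasmid. Bring single-plasmid samples for compensation, and four controls that each omit one plasmid, so that we can gate on all four colours. With 30% of cells expressing, about 10% will pass. Allow two million live singlets per replicate, plus sorting losses, and confirm the all-positive fraction in a pilot before booking.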